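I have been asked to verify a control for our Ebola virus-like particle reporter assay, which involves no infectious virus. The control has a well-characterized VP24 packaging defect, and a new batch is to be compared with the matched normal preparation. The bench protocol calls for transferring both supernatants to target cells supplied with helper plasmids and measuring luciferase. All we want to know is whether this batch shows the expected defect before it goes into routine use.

The usual approach is to boost the targets with helpers, and its weakness is that a brighter signal can conceal a real difference between supernatants. That happens in the Tacaribe particle assay, where Huh7 targets given plenty of nucleoprotein and polymerase largely stop showing interference by deletion-type defective genomes, despite there being less minigenome in the supernatant. For that question I would make untransfected targets my main readout.

My sample, though, is an Ebola VP24 packaging control. That defect is known to remain visible in helper-supplied targets, and nobody is asking me about a deletion genome. The established readout suits this job, and its stronger signal is useful.

So the work is routine:

1. I will check that the control and the normal preparation were made in parallel and handled alike. I will also look at their producer reporter readings, so that I do not mistake a failed transfection for a packaging defect.
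2. I will seed one batch of targets and give them our standard helpers from a single master mix, which keeps the helper supply comparable across the plate.
3. I will add equal volumes of the two supernatants to replicate wells, with supernatant from producers lacking polymerase as background.
4. I will wash after uptake to remove carried-over luciferase, then read at our normal time, with the same instrument settings throughout.
5. I will subtract background, express the control as a fraction of the normal preparation, and compare that fraction with our acceptance range.

If the expected drop is missing, I will check the identity and handling of the batch before repeating the test. There is no reason to develop a dimmer assay to confirm something this one already detects. I am booking the run with helper-supplied targets, as the protocol is written.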